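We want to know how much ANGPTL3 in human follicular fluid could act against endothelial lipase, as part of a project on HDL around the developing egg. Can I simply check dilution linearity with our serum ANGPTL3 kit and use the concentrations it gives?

Linearity won't tell you which form you are counting. Healthy human serum is dominated by full-length monomer, probably inactive, so total kits read well above trimer levels there. Follicular fluid may differ. Measure trimers by capturing and detecting with 1G12, which a monomer cannot bind twice, and assay the inhibitory ANGPTL3/8 complex separately. Spike your fluid separately with trimer and L124A monomer, fractionate by size, and confirm that only trimer clearly boosts that signal. Then compare both assays on unspiked fluid with one trimer standard. If your kit reads much higher, report trimers separately.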